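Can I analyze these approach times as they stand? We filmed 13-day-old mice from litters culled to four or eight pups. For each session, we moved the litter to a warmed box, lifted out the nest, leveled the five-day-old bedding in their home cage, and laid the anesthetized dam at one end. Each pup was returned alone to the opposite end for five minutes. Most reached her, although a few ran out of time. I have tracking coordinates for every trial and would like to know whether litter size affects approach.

Yes, you can use the ordinary analysis. These times can mislead when pups this young are tested on entirely clean bedding. Most may then freeze despite the dam's presence, probably because the surroundings are unfamiliar, and the remedy is to mix in soiled home bedding. Your pups were in their own cage, on bedding they had lived in for five days. The whole floor already smelled familiar, so there is nothing to add and no reason to repeat the trials.

1. Draw one zone along the dam's belly and another along her back. Use the same dimensions and entry rule for every video, ideally without knowing the group.
2. Check the tracking against the footage, especially where the pup touches the dam and the software might merge them.
3. Record whether each pup entered either zone and the time from release to its first entry.
4. Keep pups that never arrived, marking them as censored at 300 seconds. They might have arrived later, so neither delete them nor count them as arrivals at the cutoff.
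5. Add together each pup's time in the two zones. Also calculate its distance to the nearer zone in each frame and average that over the trial.
6. Score immobility as a separate measure, using one definition throughout.
7. Compare latencies with a survival model, such as a Cox model with litter size as the predictor and a random effect for litter. Account for litter in the other measures too, since siblings are not independent and litter size applies to the whole family.
8. Report the numbers of litters and pups, the proportion arriving, and each group difference with its confidence interval.

If one group arrives earlier, you can report that it approached the dam sooner under these conditions, with the immobility scores alongside as usual.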